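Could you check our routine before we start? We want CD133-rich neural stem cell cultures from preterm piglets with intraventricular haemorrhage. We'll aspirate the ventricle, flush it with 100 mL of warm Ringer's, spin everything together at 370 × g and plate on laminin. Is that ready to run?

Nearly, but you are treating a cavity's contents and its washings as one sample. If loose cells build up in undisturbed fluid, many will leave with it, and what follows may contain proportionally fewer of them.

That is the suggested, untested reason why lavage from preterm infants gives less than half the CD133-positive fraction that their initial cerebrospinal fluid does. I suspect your flush could similarly lower purity and make piglets look like poor donors.

Draw the bloody fluid gently before any Ringer's goes in, cap that syringe, and grow your main culture from it alone. Since piglets may differ from infants, plate the flush separately for your first few animals and compare CD133 within each pair at passage 3. If the pattern carries over, the first draw should be richer. Meanwhile, keep the flush out of it.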